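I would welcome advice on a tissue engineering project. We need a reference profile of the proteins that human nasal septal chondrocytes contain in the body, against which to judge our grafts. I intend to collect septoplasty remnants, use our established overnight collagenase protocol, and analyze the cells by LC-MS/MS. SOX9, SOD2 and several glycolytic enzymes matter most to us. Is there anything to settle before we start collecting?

First find out whether your isolation moves those proteins. Chondrocytes from osteoarthritic human knees change their expression while being digested overnight. Relative to cells fixed in advance, hundreds of proteins differ, mainly upward, with HMOX1 about a hundredfold higher. Whether septal cells do likewise needs checking, because you could end up judging your grafts against an isolation response.

Take tissue from three or four donors. Freeze a small piece of each intact, mince the rest, and divide it into portions A and B.

Fix A straight away, using 0.1% paraformaldehyde for 2 hours at 4°C for 1.5 g of fragments, and wash it with PBS. Knee cartilage treated this way still releases cells that provide approximately 7,000 proteins. Start digesting B alive.

Both portions get 0.1% pronase for 1 hour, followed by 0.1% type I collagenase overnight on a shaker, all at 37°C in high-glucose DMEM plus 10% fetal bovine serum. If your established recipe differs, use yours for both, since that is the one you hope to keep. Next day, fix B's cells under the conditions used for A. Wash, count, and lyse each preparation in 5% SDS buffer. Blot the same number of cells per lane for your priority proteins and HMOX1.

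Even A is only an estimate of the cells in the nose, so do not publish its copy numbers as native. Protein leakage from fixed cells is a conceivable but untested source of differences, and these blots cannot tell you which portion is distorted.

Then decide as follows:

- If everything matches, including HMOX1, suspect failed fixation and compare with the frozen tissue.
- If your targets match while HMOX1 is far lower in A, a change common to both portions remains possible, but keep your protocol for those targets.
- If targets are consistently more than 1.5-fold apart, build your reference from tissue fixed first and verify them in the intact pieces.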